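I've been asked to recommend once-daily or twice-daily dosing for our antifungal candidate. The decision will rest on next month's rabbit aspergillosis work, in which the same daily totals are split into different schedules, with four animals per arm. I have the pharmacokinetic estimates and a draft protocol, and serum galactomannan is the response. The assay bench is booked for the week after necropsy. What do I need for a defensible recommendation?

A rabbit can have high galactomannan without being infected, and it can stay high throughout an experiment. If two such animals landed in a once-daily arm, that schedule would look weak, and I might wrongly conclude that trough concentration drives the effect.

Could I repair that afterward? Subtraction won't be trustworthy near the assay ceiling, and exclusion would leave two rabbits in the arm. So I need the bench earlier.

I'll book a run during acclimatization, ahead of catheter surgery, and write down the cutoff first, starting from 0.5 and checking it against our uninfected stock. Positives get a fresh bleed, and persistent ones get replaced. I'll book another run within a day before inoculation and hold randomization until I've read it. Subsequent samples can keep the original slot.

I have little evidence on how many will fail, and it may be none, so the first batch will set my reserve order.

Then I can compare peak, total exposure, and time above threshold as predictors of response, with much less risk that background signal picks the schedule.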